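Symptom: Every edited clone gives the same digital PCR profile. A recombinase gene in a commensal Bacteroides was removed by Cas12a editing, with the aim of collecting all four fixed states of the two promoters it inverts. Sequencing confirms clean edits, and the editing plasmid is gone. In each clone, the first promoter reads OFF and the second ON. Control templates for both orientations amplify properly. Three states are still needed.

Matching profiles arise when most cells shared one state before editing. Losing the recombinase preserves that state, whichever tool removed the gene. Repeating the edit samples the same population, and finding a state present at 1% takes about 300 independent clones.

Remedy: Let one verified clone switch again temporarily. Introduce the intact recombinase gene, with a working promoter, on a replicating shuttle plasmid. Avoid integrating vectors, since the gene has to leave later. Plasmid-borne recombinase can erase the native preference, making scarce states accessible.

Grow under selection until digital PCR shows plenty of both orientations at each promoter. Then passage separate cultures without antibiotic, plate, and patch for sensitive colonies. Type ln(0.05)/ln(1 − p) of these for a 95% chance of catching a state at frequency p. Confirm that the plasmid and recombinase gene are absent and that each profile survives passage.

If this fails: Support for bias removal comes from a single recombinase, so compare your plasmid carrier with wild type. Adjust expression if the skew persists, and build any unobtainable state by allelic exchange.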